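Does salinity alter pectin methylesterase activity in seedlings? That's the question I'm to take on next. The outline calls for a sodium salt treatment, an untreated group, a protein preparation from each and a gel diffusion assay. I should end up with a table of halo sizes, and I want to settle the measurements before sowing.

The table will tell me how much activity I can extract, which is narrower than the question. Arabidopsis extracts look alike after salt or control treatment, even though salt in the gel gives a much higher reading and salt-treated seedlings have stronger de-esterification signals in their soluble pectin.

I therefore need a plate pair, one supplemented with 100 mM NaCl and one with water, carrying identical portions of untreated extract and boiled controls. I also need alcohol-insoluble residue from both seedling groups. I'll extract it with boiling water and probe 5 µg sugar dots with LM18 and 2F4, remembering calcium for the latter.

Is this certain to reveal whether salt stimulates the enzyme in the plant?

No. It tests whether my assay is salt-sensitive and whether one pectin fraction changes. Stimulation is a possible cause, but easier enzyme diffusion and easier pectin extraction could also contribute. Nor is the pattern established beyond Arabidopsis or in assays at acidic wall pH. Still, these checks can catch a response that the table would miss, so I'll sow enough for both.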